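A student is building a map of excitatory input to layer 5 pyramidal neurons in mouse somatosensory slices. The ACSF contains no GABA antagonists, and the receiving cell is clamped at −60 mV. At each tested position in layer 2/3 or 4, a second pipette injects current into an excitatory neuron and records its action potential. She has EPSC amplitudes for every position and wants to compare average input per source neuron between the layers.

The expected response per tested neuron is R = f × p × a, where f is its firing probability, p is connection probability, and a is mean connected amplitude, including failures.

With one-photon glutamate uncaging, parvalbumin interneurons fire early and can lower f unevenly across layers, which justifies silencing them. Here, current enters one neuron and its spike is recorded, so f = 1 and R = p × a.

She can therefore use the ordinary calculation. For each layer, she multiplies the fraction of pairs connected by their mean EPSC amplitude, then compares the products.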